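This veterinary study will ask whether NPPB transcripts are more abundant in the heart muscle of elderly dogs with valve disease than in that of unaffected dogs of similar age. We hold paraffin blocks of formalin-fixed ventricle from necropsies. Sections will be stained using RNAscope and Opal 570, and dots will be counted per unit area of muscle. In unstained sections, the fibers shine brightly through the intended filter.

Fibers that shine without dye indicate autofluorescence strong enough to hide dots. We will therefore photobleach, specifically between AMP3 and HRP, when the amplification trees are built and no Opal is present. Treating before probe binding compromises staining and would understate NPPB.

Amplified slides will lie under fresh bleach (4.5% hydrogen peroxide, 24 mM NaOH, in PBS) on a white lightbox for half an hour, then be rinsed thoroughly and developed. Because the sparse evidence concerns human kidney tumors, we will first confirm that canine PPIB counts match those in untreated neighboring sections.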